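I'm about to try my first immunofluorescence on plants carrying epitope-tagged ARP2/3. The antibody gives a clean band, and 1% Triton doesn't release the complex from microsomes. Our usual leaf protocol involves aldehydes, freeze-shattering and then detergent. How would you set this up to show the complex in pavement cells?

I would tether it with the crosslinker MBS first, because your routine can extract ARP2/3 however firmly microsomes hold it. Don't count on swapping in saponin, which remains untested.

Soak leaves for 20 minutes in PIPES-EGTA-magnesium buffer (pH 6.9) containing 0.05% Triton and 400 µM MBS, added at the last moment. Next, use that buffer and detergent for an hour with 200 µM MBS, 2% formaldehyde and 0.5% glutaraldehyde. Rinse and shatter, after which 0.1% Triton is tolerated. The benefit hasn't been measured, so process a matched batch without MBS.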